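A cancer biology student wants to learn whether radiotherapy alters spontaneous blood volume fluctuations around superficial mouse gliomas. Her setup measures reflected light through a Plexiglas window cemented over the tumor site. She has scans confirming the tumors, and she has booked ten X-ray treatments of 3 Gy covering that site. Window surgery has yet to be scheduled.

Why would the usual before-and-after comparison fall short? X-rays can degrade the mounted window, so weaker fluctuations might reflect poorer optics. This risk rests on sparse evidence, and its magnitude is unknown.

Would sham animals solve that problem? They would not, because their windows go unirradiated and cannot share the artifact.

What should she do instead? She should randomize tumor-bearing mice, complete radiation or sham treatment, and only then implant both groups. The untreated cohort replaces the baseline. She should match animal, tumor, and window ages and monitor reflectance and vessel clarity throughout.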